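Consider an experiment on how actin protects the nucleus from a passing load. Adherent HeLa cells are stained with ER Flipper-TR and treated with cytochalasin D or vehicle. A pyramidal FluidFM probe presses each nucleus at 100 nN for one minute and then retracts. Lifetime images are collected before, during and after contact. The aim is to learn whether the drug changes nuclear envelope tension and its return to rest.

Use a sharpened cylinder for this comparison. Retracting a deeply inserted pyramid appears to stress the cell again, lifting envelope and ER lifetimes above their indentation values when you would expect relaxation. Cylinders avoid that rise and load more locally, exposing actin effects that pyramids can hide. For each cell and region, subtract the last lifetime in contact from the first after retraction. Never fit a positive difference as passive recovery. The evidence is limited to one cell line, so pilot both shapes at similar stiffness, with untouched and continuously indented controls.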